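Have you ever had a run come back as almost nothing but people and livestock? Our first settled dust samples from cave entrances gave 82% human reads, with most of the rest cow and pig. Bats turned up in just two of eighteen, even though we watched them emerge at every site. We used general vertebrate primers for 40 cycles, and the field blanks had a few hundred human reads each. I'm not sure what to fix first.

Fix the primers first. This is a common result with general vertebrate assays, and your blanks suggest handling is a minor source, assuming samples had many thousands of reads.

1. Retest your extracts with bat-targeted primers, such as the Species from Feces COI set, using guano DNA as a positive and a 1:10 dilution to check inhibition. If bats appear, they were being swamped.
2. If they don't, try a shorter bat qPCR for degraded DNA, then resample beneath the flight path or collect droppings on sheets.
3. If you need other vertebrates too, add a human blocker at five to ten times primer concentration, checking that bats still amplify. Cow and pig may need blockers too.

Wear masks and gloves, and sequence extraction blanks, since reagents, including BSA, can carry livestock DNA.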